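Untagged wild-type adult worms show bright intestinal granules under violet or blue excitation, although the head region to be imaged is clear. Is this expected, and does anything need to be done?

Yes, this is expected. These are gut granules, lysosome-related organelles in the intestine that fluoresce naturally under ultraviolet, violet and blue light. Since the head is clear, you can go ahead with imaging as planned.

Just frame the head so that the front of the intestine, immediately behind the pharynx, doesn't drive any automatic exposure or contrast scaling. An untagged animal imaged at your experimental settings will document the background for comparison.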